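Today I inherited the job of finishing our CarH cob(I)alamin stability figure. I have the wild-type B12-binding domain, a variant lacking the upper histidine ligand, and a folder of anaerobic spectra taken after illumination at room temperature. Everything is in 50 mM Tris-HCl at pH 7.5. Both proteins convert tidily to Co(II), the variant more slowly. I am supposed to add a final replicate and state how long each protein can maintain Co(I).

I should remeasure both proteins in phosphate, with Tris samples beside them. Both forms lose Co(I) faster in Tris, so the folder understates what they can maintain. Another replicate would just reproduce that bias, tidy spectra and all.

I will use 50 mM sodium phosphate and 100 mM NaCl at pH 7.5. I need a thorough exchange, since tenfold dilution leaves 5 mM Tris. All four samples must share pH, ionic strength, temperature, degassing and illumination.

Then I will track 388 nm and 475 nm, fit A(t) = A∞ + ΔA·exp(−kt) where it holds, and calculate ln(2)/k. If the buffers differ, I will add Tris back and see whether the rate climbs with concentration. EPR on frozen time points should confirm Co(II). If that product persists, a substantial leak is unlikely, though trace oxygen remains possible.

I cannot rescale the old numbers, because no general factor is known and the mechanism is unsettled. My figure will compare the proteins within each buffer, state the conditions, and present the phosphate lifetimes as lower bounds.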